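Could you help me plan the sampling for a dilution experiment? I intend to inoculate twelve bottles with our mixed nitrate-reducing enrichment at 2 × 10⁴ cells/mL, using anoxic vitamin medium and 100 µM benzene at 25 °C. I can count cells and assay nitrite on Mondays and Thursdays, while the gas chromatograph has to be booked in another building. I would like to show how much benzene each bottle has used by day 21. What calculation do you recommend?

Most people would divide nitrite by 15, or by about 10 to allow for biomass. That can credit you with a third to a half of your benzene before any has gone. In one enrichment under these conditions, cells multiply and nitrite reaches roughly 0.5 mM ahead of degradation, then rises more slowly once benzene falls. Your culture may have a different transition, so start with this plan.

1. Book the chromatograph and measure benzene in each bottle at setup, weekly and on day 21. Calculate consumption from its decline, allowing for losses from sterile bottles.
2. Add three bottles with the same inoculum and medium but no benzene. If their nitrite keeps pace with that of the fed bottles, it is background.
3. Measure nitrate and nitrite alongside benzene, and check whether benzene loss begins where nitrite stops matching nitrate loss one-for-one.

Don't subtract the early nitrite and convert the remainder, as that can understate later consumption severalfold. On day 21, report the chromatographic result, and describe bottles with unchanged benzene as reducing nitrate without detectable degradation.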